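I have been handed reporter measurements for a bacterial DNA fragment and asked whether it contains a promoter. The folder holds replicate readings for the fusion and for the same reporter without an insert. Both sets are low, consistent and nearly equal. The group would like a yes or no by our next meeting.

I need to measure this same fragment with its promoters switched off. Its background could be lower than the empty reporter's, leaving room for real transcription inside an apparent tie, however consistent the replicates are.

I will make one substitution in each candidate −10 element facing the reporter, using A to T at −11 for sigma-70, and keep length and junctions fixed. Then I will assay the strains together and calculate intact minus fully inactivated. If the mutations reproducibly reduce expression, my answer is yes. Until that comparison exists, I must tell the group it is unresolved.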